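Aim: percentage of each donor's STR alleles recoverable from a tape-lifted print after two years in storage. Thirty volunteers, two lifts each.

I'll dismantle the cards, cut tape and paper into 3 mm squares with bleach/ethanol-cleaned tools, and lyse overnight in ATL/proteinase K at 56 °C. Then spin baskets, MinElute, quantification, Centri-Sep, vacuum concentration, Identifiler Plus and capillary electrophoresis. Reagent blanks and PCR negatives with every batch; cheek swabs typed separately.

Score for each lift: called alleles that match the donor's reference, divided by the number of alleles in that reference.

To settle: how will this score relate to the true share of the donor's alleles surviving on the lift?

The score can rise falsely only if something supplies an allele that the donor also carries. Cutting, spin baskets, two columns and open tubes in the concentrator all offer entry to foreign DNA, and the card and tape may carry their own. Non-matching alleles do not count, but an unrelated person shares roughly a third of a donor's alleles. Adding ten percentage points to a half-complete profile would therefore take more than half of a stranger's profile, with many conspicuous non-donor peaks. Sporadic drop-in, which is much likelier, would add an occasional allele at most. Reagent blanks cover the processing, and an unprinted piece of card and tape would cover the materials.

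Chemical interference would push the other way. Bleach carried on blades destroys DNA, although little remains on rinsed, dried tools. Warm detergent releases adhesive components and paper additives, and evaporation concentrates any inhibitors left behind. However, silica washing removes most of these, and Centri-Sep removes residual salts and ethanol before concentration. Serious inhibition is therefore unlikely, and an internal control in the quantification PCR should reveal it.

Physical loss matters more. Paper retains lysate, adhesive can trap cells, and each column keeps some DNA. Overnight digestion and spin baskets limit this, but losing roughly half overall is plausible. That would hardly affect a nanogram sample, whereas 50 pg contains only about eight copies of each heterozygous allele. After losses and fragmentation, some surviving alleles will fall below the calling threshold, especially at longer loci.

The score should therefore track survival as a conservative estimate, lying close to the true share for rich lifts and further below it for sparse ones. Contamination is unlikely to inflate it appreciably, although clear mixtures should be flagged. It suits the stated aim and should be reported as the percentage recoverable by this workflow.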